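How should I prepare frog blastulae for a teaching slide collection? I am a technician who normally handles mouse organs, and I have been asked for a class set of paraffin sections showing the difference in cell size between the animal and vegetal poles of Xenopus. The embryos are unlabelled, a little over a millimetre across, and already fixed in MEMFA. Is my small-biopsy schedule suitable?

Good sections arise when xylene replaces alcohol throughout a specimen and wax then replaces xylene. Packed yolk may slow that exchange, so a biopsy schedule can mislead you. Despite the familiar brittleness warning, clear these embryos for 12–16 hours, which reportedly improves their cutting. Use 70% ethanol for a day, absolute ethanol and then isopropanol for an hour apiece, xylene overnight, and 65°C wax for an hour. Only one laboratory's observations support this, so try a few spares. If their centres crumble, suspect incomplete processing before blaming excess xylene.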